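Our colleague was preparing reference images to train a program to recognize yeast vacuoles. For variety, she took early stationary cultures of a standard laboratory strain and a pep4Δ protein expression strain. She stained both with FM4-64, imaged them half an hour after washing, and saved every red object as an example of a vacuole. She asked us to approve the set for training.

The customary half-hour chase suits log-phase cells, but at this culture age it leaves dye in endosomes and at the surface, which the program would learn to call vacuoles. She should restain, chasing the standard strain for about 3 hours in spent medium. The slower pep4Δ strain is often unfinished by then and needs its own timing, chosen by comparing rims with transmitted light at 3, 4 and 5 hours. Waiting longer has not been shown to guarantee success, so she may need to annotate that strain from transmitted light.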